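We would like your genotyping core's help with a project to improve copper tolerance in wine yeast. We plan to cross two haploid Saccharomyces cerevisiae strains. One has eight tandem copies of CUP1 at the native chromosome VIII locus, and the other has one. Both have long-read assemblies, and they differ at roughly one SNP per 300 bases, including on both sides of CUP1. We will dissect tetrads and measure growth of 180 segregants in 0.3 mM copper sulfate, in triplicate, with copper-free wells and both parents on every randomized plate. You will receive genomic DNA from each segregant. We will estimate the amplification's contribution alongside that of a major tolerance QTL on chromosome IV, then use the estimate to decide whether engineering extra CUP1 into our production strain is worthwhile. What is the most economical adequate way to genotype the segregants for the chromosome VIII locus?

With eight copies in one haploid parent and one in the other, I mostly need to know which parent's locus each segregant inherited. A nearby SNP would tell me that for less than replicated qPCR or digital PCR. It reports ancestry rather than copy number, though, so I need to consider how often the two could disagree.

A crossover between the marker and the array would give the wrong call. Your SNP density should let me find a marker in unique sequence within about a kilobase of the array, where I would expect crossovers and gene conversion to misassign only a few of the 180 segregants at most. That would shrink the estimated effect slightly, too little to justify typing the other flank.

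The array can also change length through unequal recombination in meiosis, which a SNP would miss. Can I assume that those changes will be rare and small? Nothing here tells me so. The assemblies describe the parents before the cross, and a single exchange between misaligned repeats can remove several copies, either in meiosis or during later growth. If segregants with the amplified parent's flanks averaged five copies, you would be crediting seven extra copies with the benefit of only four. The marker calls would look perfect, and you might reject worthwhile engineering because the effect seemed modest.

Since your decision rests on what extra copies do, I would pay to count them in all 180 segregants. Duplex qPCR for CUP1 against a single-copy reference gene fits on two 384-well plates in triplicate, with both parents on each as calibrators. It may not separate seven copies from eight, but it should reveal large changes. Please send DNA from the copper-free cultures used to inoculate the assay, so that the counts describe the cells you tested. Then fit growth against measured copy number within each chromosome IV genotype.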